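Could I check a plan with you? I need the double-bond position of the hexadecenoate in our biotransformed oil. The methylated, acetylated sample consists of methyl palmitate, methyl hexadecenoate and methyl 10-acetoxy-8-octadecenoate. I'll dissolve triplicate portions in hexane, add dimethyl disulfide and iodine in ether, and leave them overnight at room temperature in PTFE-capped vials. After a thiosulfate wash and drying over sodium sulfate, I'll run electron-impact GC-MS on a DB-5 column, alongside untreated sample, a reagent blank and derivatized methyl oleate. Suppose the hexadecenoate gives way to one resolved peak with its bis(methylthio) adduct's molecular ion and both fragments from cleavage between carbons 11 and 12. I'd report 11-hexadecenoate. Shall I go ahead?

The component most likely to complicate this reaction is the acetoxy ester. Its acetate is allylic, so it could undergo substitution or elimination with iodine and dimethyl disulfide, giving several products. Clean derivatization of methyl oleate would not show that it had behaved well. That would matter if you were locating its double bond, but its products should retain an eighteen-carbon chain and have no plausible route to the hexadecenoate adduct. It could consume some reagent, though disappearance of the hexadecenoate would show that enough remained. Palmitate should be unreactive.

I also considered whether iodine could move the bond before it is trapped. Iodine can promote cis–trans isomerization, but positional migration of an isolated double bond is unlikely under these mild conditions. Here oleate is a fair control, since it has the same kind of bond as your target. Migration would also tend to give several adducts rather than one resolved peak.

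The remaining concern is mistaken identity of that peak. The 11-hexadecenoate adduct should give a molecular ion at m/z 362 and complementary fragments at 245 and 117, usually with 213 from loss of methanol. The 9-isomer would instead give 217 and 145. A side product might share one fragment, but it is very unlikely to supply both and the molecular ion in a single peak as the starting ester disappears. Differences in yield or detector response between oleate and your analyte do not affect an assignment based on masses.

Go ahead as planned. With the result you describe, I would consider the risk of misassignment very low and report 11-hexadecenoate, which rightly specifies position without claiming geometry.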